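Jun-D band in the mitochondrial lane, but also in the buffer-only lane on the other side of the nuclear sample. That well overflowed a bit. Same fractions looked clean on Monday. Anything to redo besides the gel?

No, just redo the gel. A band in the buffer-only lane means the nuclear sample almost certainly spilled into both neighbors, and Monday's clean result supports that.

Rerun the same fractions with the nuclear sample at the far end, separated from the mitochondrial lane by a lane or two of sample buffer. Load it last, in a smaller volume, and use a similar exposure to Monday's. Only if the mitochondrial band persists with clean blanks would I suspect that tube and try an untouched aliquot.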